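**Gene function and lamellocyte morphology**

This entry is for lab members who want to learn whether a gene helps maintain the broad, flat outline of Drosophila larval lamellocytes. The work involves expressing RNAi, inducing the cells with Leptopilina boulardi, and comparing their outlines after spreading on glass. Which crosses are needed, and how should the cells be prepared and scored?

1. **Cross Tep4-Gal4 to at least two RNAi lines per gene at 25°C.** Although known as a progenitor driver, it is also active in lamellocytes and gives effective knockdown there.
2. **Include frl RNAi as the positive control and luciferase RNAi as the negative.** Losing frl, Rac2 or Cdc42 makes lamellocytes stellate. WAVE or Arp2/3 knockdown deforms plasmatocytes but leaves lamellocytes looking normal, so those controls make a sound experiment appear broken.
3. **After 48 hours, replace the parents with 5–8 female and 3–5 male wasps for two days.** Parasitism induces lamellocytes.
4. **Bleed wandering third instars with melanized injection sites into Schneider's medium with 10% FBS.** The marks identify attacked larvae.
5. **Spread for one hour at 25°C on coverslips coated with 0.5 mg/ml concanavalin A.** Matched timing keeps shapes comparable.
6. **Fix, then stain with anti-Atilla and phalloidin.** These reveal identity and outline, respectively.
7. **Calculate circularity, 4π × area/perimeter², across three biological replicates.** Stellate cells score lower. Judge candidates against luciferase, using the drop with frl as your evidence that the assay works.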